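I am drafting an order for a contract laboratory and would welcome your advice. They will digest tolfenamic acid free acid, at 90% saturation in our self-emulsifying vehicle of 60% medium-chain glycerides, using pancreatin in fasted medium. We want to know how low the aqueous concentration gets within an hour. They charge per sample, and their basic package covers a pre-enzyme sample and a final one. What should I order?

In this kind of vehicle, tolfenamic acid moves into dense oil and some precipitate within minutes of enzyme addition. Its decyl phenylalanine ester salt mostly returns to the aqueous phase by an hour. For your free acid, any recovery is smaller and the evidence is mixed, but you cannot assume that the final sample is lowest.

Request replicate runs with immediate lipase inhibition, identical spins and oil-free aqueous samples, corrected for dilution. An early value clearly below both ends reveals a trough. Order the basic package plus samples at 5 and 15 minutes.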